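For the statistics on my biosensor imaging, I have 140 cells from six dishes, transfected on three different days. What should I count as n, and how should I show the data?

Use n = 3, the independent transfection days, because cells and dishes from one day share too much to count separately.

1. Average the cells within each dish, then the dishes within each day for each condition.
2. Plot all cells as small, faint points coloured by day, with the day means as large symbols on top (a SuperPlot).
3. If each day included control and treatment, run a paired t-test on the day means and report the effect with its 95% confidence interval. A mixed model with day and dish as random effects is an alternative, but gains little with three days.

In the legend, write "140 cells, six dishes, three independent experiments". If you need more power, additional days will help far more than additional cells.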